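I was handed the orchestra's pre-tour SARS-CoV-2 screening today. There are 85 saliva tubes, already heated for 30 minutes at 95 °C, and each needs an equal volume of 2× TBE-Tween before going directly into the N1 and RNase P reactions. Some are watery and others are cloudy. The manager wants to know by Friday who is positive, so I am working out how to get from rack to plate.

My instinct is to vortex before each transfer, but resuspended particles probably inhibit the reaction and could make a positive read negative. I will mix only when adding buffer, leave the tubes upright for at least five minutes, and pipette from the upper liquid alone. Findings vary among labs, so I will first compare spiked negative salivas mixed and settled. Even after settling, viral signal can vanish while RNase P looks normal. Any player with a suspicious negative therefore gets a swab or an RNA extraction.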